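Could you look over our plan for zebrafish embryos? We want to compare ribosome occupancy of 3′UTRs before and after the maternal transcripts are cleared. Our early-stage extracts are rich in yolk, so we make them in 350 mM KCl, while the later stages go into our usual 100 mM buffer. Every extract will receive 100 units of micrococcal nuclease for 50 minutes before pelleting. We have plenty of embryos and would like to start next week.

Put both stages in the same buffer before you begin. You might assume the saltier extracts will simply be cleaner, but 3′UTR footprints generally persist in high salt and disappear with stronger digestion. Your early embryos could show a higher share purely because salt changes the digest, perhaps by slowing the nuclease.

Because you want to keep this signal, I suggest the following plan.

1. Use 350 mM KCl with 5 mM each of magnesium and calcium throughout, keeping detergent and RNA input constant.
2. Pilot several enzyme doses on aliquots from each stage, with a parallel series at 100 mM. This behavior rests on limited human and fly work, and reports from other labs vary, so you need to establish it in fish.
3. Select mild doses that give comparable gradient profiles, footprint sizes and 18S rRNA read fractions across stages.
4. Express 3′UTR reads as a fraction of all mRNA reads. For genes with at least 100 reads, plot that fraction against 3′UTR length over transcript length before proposing developmental regulation, since length alone can explain much of it.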